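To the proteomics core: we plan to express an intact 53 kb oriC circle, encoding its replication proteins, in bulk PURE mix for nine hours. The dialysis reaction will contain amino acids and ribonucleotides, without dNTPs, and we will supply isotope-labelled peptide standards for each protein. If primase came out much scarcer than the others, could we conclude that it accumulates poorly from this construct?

**Reply:** Peptides differ in how well they ionize, but your labelled standards correct for that.

When many templates share their products, a missing protein can also mean that gene-deficient copies have overgrown the original. Large oriC circles face this during serial self-replication, where smaller circles, probably formed by breakage and religation, are copied faster.

Overgrowth requires DNA synthesis, however, and your reaction has no dNTPs. Even if an occasional circle breaks and closes again, it cannot multiply. A low reading would therefore support poor primase accumulation from the construct you supplied, under these conditions.

Run the expression in your normal buffer. Send three independent reactions and a no-template blank, and we will add the standards, digest the samples and report each protein's concentration above background.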